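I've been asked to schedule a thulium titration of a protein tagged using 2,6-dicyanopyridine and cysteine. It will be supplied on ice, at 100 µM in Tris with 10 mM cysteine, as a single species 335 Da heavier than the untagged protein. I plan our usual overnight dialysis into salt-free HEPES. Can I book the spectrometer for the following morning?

Dilute reagent followed by a low-salt buffer makes me pause. A reaction that depends on its medium can be stranded by an early buffer change. Cysteine condenses sluggishly with this tag, perhaps because of charge repulsion, and finishing it promptly takes 0.5 M cysteine with 300 mM NaCl. Otherwise I could be titrating an incomplete site.

But stalling requires an unreacted nitrile. Dicyanopyridine contributes 127 Da and each cysteine 104 Da, so 335 Da accounts for both additions. There is no condensation left for low salt to slow.

I'll dialyse as usual, without extra salt or cysteine, and book the morning slot to titrate to about 0.6 thulium ions per tag.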